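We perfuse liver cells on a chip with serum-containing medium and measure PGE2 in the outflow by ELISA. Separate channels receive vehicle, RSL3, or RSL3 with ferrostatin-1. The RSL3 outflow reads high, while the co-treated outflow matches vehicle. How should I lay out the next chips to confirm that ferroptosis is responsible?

Give each run a ferrostatin-only channel and an unseeded channel, matching flow, serum and collection time. Ferrostatin-1 can suppress ordinary PGE2 output, so your co-treated cells could still be responding fully from a lower starting point.

Across independent runs, test the RSL3-by-ferrostatin interaction on log concentrations. You want co-treatment divided by ferrostatin-only to approach one and fall clearly below RSL3 divided by vehicle. Check that ferrostatin-only readings remain within the ELISA's range.

Net release also requires RSL3 outflow to exceed both vehicle and unseeded outflow, since dying cells may simply clear less incoming lipid.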